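An influence that has been turned down is easily mistaken for one that is gone. In reaching experiments, volunteers learn to offset a rotated cursor, then are told to stop aiming so that unconscious adaptation can be measured. A little aiming probably persists, and even a small share of a large strategy can pass for unconscious learning. Any unverified "off" condition carries this risk.

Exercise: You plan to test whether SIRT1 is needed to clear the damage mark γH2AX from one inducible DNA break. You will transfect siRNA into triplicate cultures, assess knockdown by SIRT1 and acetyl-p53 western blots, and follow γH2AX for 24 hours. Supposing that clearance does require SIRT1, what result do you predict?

Solution: The siRNA resembles the instruction to stop, and surviving SIRT1 resembles the lingering aim. One break probably takes very little protein to supply, so clearance could be normal, falsely suggesting independence from SIRT1.

Even when both blots indicate strong depletion, recruitment to the break may be just diminished or postponed. Add ChIP for SIRT1 and its local substrate mark, H4K16ac, in uncut cells and at 0, 4, 16 and 24 hours after induction ends. Compare with non-targeting transfections, including IgG and total histone controls. Unless occupancy stays near background and acetylation stays high, report normal clearance as "unchanged at the depletion achieved", and retest with a knockout.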